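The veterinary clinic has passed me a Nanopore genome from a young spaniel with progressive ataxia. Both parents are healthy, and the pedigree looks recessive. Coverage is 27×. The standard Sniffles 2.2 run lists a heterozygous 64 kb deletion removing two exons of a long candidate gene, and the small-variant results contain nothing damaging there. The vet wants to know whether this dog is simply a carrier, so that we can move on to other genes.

Ordinarily I would read one call as one damaged allele, but Sniffles could have dropped a larger deletion on the other chromosome. For deletions over 50 kb, it rejects central-to-flanking depth ratios above roughly 0.66, and patchy coverage can lift a true 0.5 past that. For now, this dog's genotype is undetermined.

My first job is to plot depth over the gene and a few megabases each way, choosing bins that smooth out noise in normal regions. Twice the local depth divided by the diploid baseline gives me copy number.

Next I'll rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, checking anything new against depth and junction reads. That may restore a deletion. A stretch at three or four copies may stay uncalled even after realignment, so I'll judge gains from the plot.

Two variants would need phasing by reads or optical mapping. I'll write "carrier" only if the other exons have normal dosage and no credible second call appears. Support for this comes from a few human samples, so I should also try a known canine deletion.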